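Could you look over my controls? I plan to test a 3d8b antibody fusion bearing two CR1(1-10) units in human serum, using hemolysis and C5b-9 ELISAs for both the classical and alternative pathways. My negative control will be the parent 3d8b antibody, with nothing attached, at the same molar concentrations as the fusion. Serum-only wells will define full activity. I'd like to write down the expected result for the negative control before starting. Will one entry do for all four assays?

Yes, one will do. Separate expectations matter when the antibody carries two CR1(1-10) units. Those fusions are about 6 to 12 times as potent per mole as the soluble fragment in human-serum alternative-pathway assays, a large gain absent from the classical pathway. That is why you compare their monomer-to-fusion IC50 ratios by pathway.

Your control has no CR1(1-10), and 3d8b alone inhibits neither pathway, so it has no IC50 to compare. Run it as planned, and enter "no inhibition relative to serum-only wells" for all four assays.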